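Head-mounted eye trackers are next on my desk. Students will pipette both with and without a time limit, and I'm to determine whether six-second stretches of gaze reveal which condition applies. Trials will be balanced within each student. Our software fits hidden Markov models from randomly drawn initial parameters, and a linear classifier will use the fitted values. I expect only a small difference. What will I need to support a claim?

I need more than one fit. Seeds change the significance of weak classification for two-second film-still gaze modelled with three states in SMAC with HMM, scaled by condition and reduced to one component. Wearable recordings may or may not share that behaviour. If they do, shuffling labels over fixed models would hide it.

I'll preset 10 seeds and regenerate every model under each, learning pooled preprocessing and the classifier from training students alone. Every run faces the same 2,000 within-student shuffles. All ten go in my report, with the claim marked fragile if their verdicts disagree.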